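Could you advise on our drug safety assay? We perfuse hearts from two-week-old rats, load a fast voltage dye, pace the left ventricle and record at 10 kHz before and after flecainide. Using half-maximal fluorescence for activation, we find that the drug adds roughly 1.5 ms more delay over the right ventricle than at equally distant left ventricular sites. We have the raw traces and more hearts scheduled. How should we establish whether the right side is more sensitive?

A quick claim of chamber selectivity could mistake a change in signal shape for extra slowing. A thin right wall probably lets septal fluorescence through, adding a slow second phase that postpones the half-maximum. Flecainide could change the interval between the layers, so subtracting baseline need not cancel the error.

Start by mapping upstroke shapes in minimally filtered traces, with and without drug. Look for a fast rise followed by a slow climb wherever the extra delay appears. Retime all sites by their peak Savitzky–Golay derivative, with the shortest stable window, making sure it picks the first phase. Then calculate and report the drug effect both ways.

In mice, expect roughly 2 ms of bias, about half of which survives retiming. Those figures are tentative and may differ in young rats, so add unipolar electrodes to your remaining experiments. Take the mean nearby optical time minus the time of the steepest electrical downstroke, grouped by region, shape and treatment. Where upstrokes have two phases, claim selectivity only if the electrodes agree.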